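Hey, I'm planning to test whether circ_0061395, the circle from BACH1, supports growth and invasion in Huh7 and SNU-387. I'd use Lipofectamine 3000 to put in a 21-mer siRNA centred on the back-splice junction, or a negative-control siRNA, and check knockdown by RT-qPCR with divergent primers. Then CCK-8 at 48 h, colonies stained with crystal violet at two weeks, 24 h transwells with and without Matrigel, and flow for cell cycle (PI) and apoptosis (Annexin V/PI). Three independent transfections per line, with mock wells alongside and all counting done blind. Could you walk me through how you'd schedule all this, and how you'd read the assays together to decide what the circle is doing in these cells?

I'll start by following the siRNA once it loads into Argonaute. Could it cut linear BACH1? A centred junction guide matches only about ten consecutive bases at either exon end, generally too few for efficient cleavage, so substantial loss is unlikely. I'd confirm that on the same cDNA with primers outside the circularised exons. Its seed could still repress unrelated transcripts, so I'd repeat any positive result with a slightly shifted junction siRNA.

As cells divide, the guide is diluted, and knockdown will probably fade after roughly a week. That covers the short assays, and an early growth deficit should still show in colonies, although unchanged colonies would be weak evidence.

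Then I follow the cells. Dying ones float, so I'd collect the medium for Annexin staining. Death or slower division also leaves fewer cells to cross a transwell, but a 20% deficit over 48 hours implies only roughly 10% over 24, which couldn't explain halved invasion. A parallel plate measures that directly.

I'd seed the day before and transfect on day 0. On day 1, I'd replate for CCK-8 and colonies, using roughly 500 to 1,000 cells per six-well for the latter. On day 2, I'd collect RNA, run both flow assays and load equal viable numbers into transwells. On day 3, I'd read transwells and CCK-8, 48 hours after its replating, then stain colonies on day 15.

With the circle down and BACH1 steady, I'd read lower CCK-8 and fewer colonies as evidence that it supports growth. G1 accumulation would point to slower cycling, and more Annexin-positive cells to impaired survival. Similar falls in both transwells, beyond the cell-number deficit, would indicate reduced motility, while a larger fall with Matrigel would indicate an additional role in invasion.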